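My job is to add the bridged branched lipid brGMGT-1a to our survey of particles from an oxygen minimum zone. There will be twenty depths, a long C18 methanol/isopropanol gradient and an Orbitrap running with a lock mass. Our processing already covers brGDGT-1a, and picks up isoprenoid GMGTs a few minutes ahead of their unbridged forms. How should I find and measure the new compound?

Mass drift over a long batch is the obvious concern, but the lock mass covers that.

What bothers me more is that my only guide to retention comes from another kind of molecule. A number established in one group quietly includes that group's quirks. Human cutoffs for calling sex from X-chromosome coverage leave typical ewes unassigned on one sheep reference genome, possibly because that assembly is incomplete. The cutoffs have to be set from sheep.

Copying the isoprenoid offset would be my version of using human cutoffs. It would send me several minutes ahead of brGDGT-1a, and I could enter twenty false zeros.

In fact brGMGT-1a elutes slightly after brGDGT-1a, split into maxima about 0.4 and 0.7 minutes later. I couldn't have deduced that, and the reason isn't known. So I'll anchor on m/z 1022.010, extract 1019.994 at 3 ppm, and examine the anchor's tail and the following minute before scanning the rest. Because brGDGT-1b has the same formula, every candidate gets MS/MS: the unbridged lipid readily sheds a whole alkyl chain, while the bridged one resists. I'll measure our own offsets with a characterised extract, then integrate both confirmed peaks, sum the protonated, ammonium and sodium ions, and normalise to an internal standard.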